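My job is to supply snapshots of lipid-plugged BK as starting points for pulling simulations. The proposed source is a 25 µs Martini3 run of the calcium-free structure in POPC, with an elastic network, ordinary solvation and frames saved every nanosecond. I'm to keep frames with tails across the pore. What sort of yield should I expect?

I'm relying on a structure tied to its initial geometry to produce something that normally comes with a change of shape. Extra frames are little help if the ties prevent that change.

The change here is the narrowing and drying seen in all-atom BK. The coarse-grained pore can hold its water for tens of microseconds, possibly because of the elastic bonds. If mine does, I should expect two or three lipid beads, mostly headgroups, and few usable plugs. Picking the fullest frames could mean handing over pores that aren't blocked.

Water in the cavity can determine how much lipid gets in, so I'll run a dry copy alongside. I'll strip its cavity water, add a sphere of radius 1.1 nm that repels only water, and weakly restrain the backbone in both copies. I'll look for at least five tail beads, roughly 20 heavy atoms, and label dry-run snapshots as forcibly dried, without the protein's own rearrangements.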